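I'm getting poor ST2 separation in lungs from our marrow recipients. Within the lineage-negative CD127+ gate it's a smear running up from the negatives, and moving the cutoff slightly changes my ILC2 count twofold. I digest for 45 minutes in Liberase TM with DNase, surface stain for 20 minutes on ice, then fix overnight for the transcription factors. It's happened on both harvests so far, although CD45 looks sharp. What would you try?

I'd work on the ST2 stain first. It is fairly dim on resting lung ILC2s, and 20 minutes on ice may be too little even when an abundant antigen like CD45 looks sharp.

- Use a titrated antibody in PE or BV421 for 45 to 60 minutes at 4°C, or 30 at room temperature, after Fc block. Biotinylated anti-ST2 with streptavidin can add signal.
- Shorten fixation to 30 to 45 minutes, since overnight fixation can raise background and weaken some dyes. If you need a pause, wash and hold the cells cold in buffer.
- Try a 30 minute digest or less Liberase, because TM contains thermolysin and can clip surface proteins. Collagenase IV or D is an alternative.

One spare wild-type lung will separate these. Digest half each way, split each between the old and new stain, then read them unfixed, briefly fixed and fixed overnight, with ST2 fluorescence-minus-one controls. If your original method works well there, the recipients may have ST2-low cells or contaminating T cells, so check that the dump includes CD5 and TCRs.

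For counting, gate ILC2s as GATA3-high within lineage-negative CD127+ cells and use ST2 as confirmation. If GATA3 was in your panel, plotting it against ST2 may rescue both existing harvests. If your hosts are Rag2-/- Il2rg-/- and share the donor's CD45 allele, require both ST2 and CD25, since their lungs can retain a few immature GATA3-high cells that lack these markers and would inflate a low donor count. Not every lab sees this background, so check an untransplanted host alongside.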